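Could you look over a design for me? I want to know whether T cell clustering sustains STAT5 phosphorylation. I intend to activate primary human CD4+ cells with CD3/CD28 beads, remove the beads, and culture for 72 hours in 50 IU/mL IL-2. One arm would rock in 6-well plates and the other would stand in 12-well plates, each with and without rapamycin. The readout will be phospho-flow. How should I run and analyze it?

A quick reading would assign all lost phospho-STAT5 to lost contact, when the rocked cells might also be less equipped to sense IL-2. Their surface CD25, part of the IL-2 receptor, can fall along with ICAM-1 even at your dose. Your change of well size might contribute too. Different labs get different results, so build the following measurement into your experiment.

First, pilot about three donors. Activate each donor's cells in a single culture, then distribute them into identical standing and rocking 6-well plates, keeping volume, density and feeds the same. This pairing matters most. Retain the standing 12-well plate as a third arm, so that you can see what format does alone. Verify under the microscope that rocking reduces clusters, and with a viability dye that it isn't killing cells.

Next, stain for CD25 and ICAM-1 when you divide the cultures, at roughly 48 hours and at 72 hours. Collect percent positive, but also take fluorescence intensity over the entire live population, because a positive cell can lose much of its signal and remain positive.

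Using wells without rapamycin, work out log2(rocking intensity / standing intensity) for every donor and marker. Size the main experiment from the average and variability of these values.

Rapamycin versus vehicle within the rocking arm is a sound measure of the drug's effect there. To see whether motion alters that effect, compute log2(rapamycin / vehicle) for phospho-STAT5 in each arm and compare the two within each donor.

Once all donors are in, use your original comparison if both markers are unaffected by motion and format, and say that they held steady. If well size alone shifts them, use the 6-well pair. If rocking raises or lowers either one, present the STAT5 result as possibly arising from agitation and altered cell state in addition to reduced contact.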